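When two things need the same limited partner, whatever one gains the other loses.

A protein's binding to labelled DNA can vanish from a gel when plenty of random DNA is added, even though the protein is strongly sequence-selective. Possibly the random DNA, though weakly bound, captures the protein through sheer numbers.

Likewise, anchoring several enzymes on yeast fat droplets can yield less product than anchoring the best one alone, probably because they crowd each other off the surface. In both cases, an addition makes something functional look feeble.

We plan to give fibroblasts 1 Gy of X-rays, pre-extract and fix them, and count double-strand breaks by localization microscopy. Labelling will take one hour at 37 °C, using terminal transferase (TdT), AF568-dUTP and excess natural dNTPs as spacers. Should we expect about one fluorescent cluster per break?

Two kinds of nucleotide share one enzyme here, and only one gives a signal, so the silent kind can displace it. TdT and its DNA end correspond to the binding protein or droplet surface, and the natural dNTPs to the random DNA or extra enzymes. Expect fewer clusters than breaks, by an unknown margin.

Apoptosis conditions like these lose breaks, probably because TdT adds natural nucleotides much faster than bulky dye ones and leaves some tails wholly dark. Label as follows instead.

1. Prepare 100 µL of TdT buffer per coverslip, with 50 µM AF568-dUTP, 10 µM total dNTPs and about 4 µL of kit enzyme.
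2. Incubate for 12 hours at 37 °C in a dark, humid chamber.
3. Vary dNTPs and time on identically irradiated cells, choosing conditions where background-subtracted counts level off and a no-TdT control stays low.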